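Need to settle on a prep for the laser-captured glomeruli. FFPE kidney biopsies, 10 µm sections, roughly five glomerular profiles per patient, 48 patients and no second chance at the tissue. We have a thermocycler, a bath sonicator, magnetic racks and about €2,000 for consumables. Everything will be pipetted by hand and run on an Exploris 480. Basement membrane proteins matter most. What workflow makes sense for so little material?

I'd use a one-tube digest in DDM and TEAB, with long heating to reverse crosslinks. Five profiles amount to only several hundred cells, so transfers and cleanup are your main losses.

- Collect dewaxed tissue into 20 µL of 0.1% DDM in 100 mM TEAB in the cap of a low-bind PCR tube. Spin down and inspect the cap under the microscope, since stranded pieces are an easy way to lose a patient.
- Heat at 95 °C for 60 to 90 minutes with the heated lid on. Spin, then bath sonicate for 10 minutes.
- Add TCEP to 5 mM and chloroacetamide to 20 mM, and hold at 60 °C for 30 minutes. Keep this step, because collagen IV and laminins are heavily disulfide bonded.
- Cool, add acetonitrile to 10%, and digest with 20 ng Lys-C for three hours, then 40 ng trypsin overnight, both at 37 °C. Never remove the undissolved tissue beforehand, as it is rich in basement membrane.
- Acidify, dilute to below 2% acetonitrile, spin and load onto a trap column, or Evotips if you have an Evosep. Otherwise, use a small C18 StageTip.

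Start with a 30 to 60 minute DIA gradient, 60,000 MS2 resolution and wide windows. Include hydroxyproline as a variable modification to recover collagen peptides. Record the dissected area, keep it similar between patients, and balance clinical groups across batches of 12, each with a blank and control tissue.

Before touching the biopsies, run triplicates from a comparable spare block. Look for reproducible collagen IV alpha 3, 4 and 5, laminin alpha 5 and beta 2, nidogen 1 and agrin. If recovery is poor, compare extraction in 2% SDS followed by SP3 in the same tube. It extracts more aggressively and removes stains, but manual bead handling adds variability at this input.

Your budget should cover enzymes, plastics and the pilot.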